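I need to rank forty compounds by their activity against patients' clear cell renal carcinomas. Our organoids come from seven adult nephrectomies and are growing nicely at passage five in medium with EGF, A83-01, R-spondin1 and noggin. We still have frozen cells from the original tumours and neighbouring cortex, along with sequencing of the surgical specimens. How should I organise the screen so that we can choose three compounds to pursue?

A ranking made today could describe the drug sensitivity of normal kidney. A83-01 and R-spondin1 encourage normal epithelium carried over from surgery, and five passages may have let it displace the cancer.

First, compare each line's VHL mutant allele fraction, chromosome 3p status and histology with its surgical specimen. Fading tumour markers are a reason to restart from frozen cells.

For those restarts, exclude A83-01 and R-spondin1 from day one. Noggin is also dispensable. Retain EGF at 50 ng/mL, since these cancers usually need it even though VHL loss induces their own EGFR ligands.

Verify the recipe by plating tumour and cortex cells side by side, withholding one supplement at a time. Divide counts at two weeks by those in each sample's full medium, and favour omissions that set back only the cortex. Carry the combined omissions through several passages and recheck the markers, because how well this protects a mixed culture is uncertain.

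Finally, run replicated dose-response curves with vehicle controls on authenticated lines in one common medium, and choose your three compounds from those.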